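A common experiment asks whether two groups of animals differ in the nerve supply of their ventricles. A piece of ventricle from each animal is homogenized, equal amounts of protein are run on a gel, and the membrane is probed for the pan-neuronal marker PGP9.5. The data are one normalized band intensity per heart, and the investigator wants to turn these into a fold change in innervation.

Ventricular PGP9.5 comes mostly from muscle, because cardiomyocytes express this protein, also called UCHL1, and far outweigh the nerves. Homogenizing adds the sources together.

Write the control signal as a + b, its neuronal and non-neuronal parts. If these change by factors N and M, the signal becomes aN + bM. Dividing by a + b and setting f = a/(a + b) gives the measured ratio:

R = fN + (1 − f)M.

Even in healthy mice, myocytes supply roughly three quarters, so f is at most about a quarter. That share rests on thin evidence, and denervated or cell-specific knockout tissue can check it. With f = 0.25, halving the nerves gives R = 0.875. If M also rises to 1.5, R becomes 1.25. One band cannot determine both unknowns, whatever the loading control.

To obtain N, separate the sources spatially. Co-stain matched sections for PGP9.5, troponin T and an independent nerve marker. Divide fiber area outside myocytes by myocardial area, average per heart, and divide by the control mean. Report myocyte size too, since hypertrophy dilutes density.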